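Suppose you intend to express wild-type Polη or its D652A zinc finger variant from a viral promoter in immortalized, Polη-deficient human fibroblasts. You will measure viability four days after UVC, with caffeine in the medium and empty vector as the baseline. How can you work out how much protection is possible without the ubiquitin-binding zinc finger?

A viability reading arises from polymerase being made, reaching chromatin and bypassing lesions. Subtracting the baseline and scaling to wild type gives, at each dose:

Rescue = (construct − vector) / (wild type − vector).

A failure at any stage lowers this value, so it describes the construct as a whole. In these cells, a zinc finger point mutant can accumulate poorly on chromatin and rescue much worse than a nuclear-targeted truncation lacking the domain. D652A alone could therefore hide substantial protection.

Calculate rescue also for residues 1–511 with a C-terminal nuclear localization signal, matching expression and localization signals across constructs. That cut removes the PCNA-binding motif PIP2, so include a full-length PIP2 mutant. Fractionate irradiated cells and immunoblot the chromatin for each protein.

The truncation reveals rescue without the finger, but cannot isolate the finger's contribution. The substitution might have a side effect, or shortening might bypass a real need. If only the truncation rescues, report the requirement as construct-dependent and test a domain-only deletion next.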